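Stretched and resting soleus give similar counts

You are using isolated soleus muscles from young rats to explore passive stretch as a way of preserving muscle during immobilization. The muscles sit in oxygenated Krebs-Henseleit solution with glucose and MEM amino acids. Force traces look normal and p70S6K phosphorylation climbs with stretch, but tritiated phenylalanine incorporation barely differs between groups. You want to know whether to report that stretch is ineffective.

Suspect the incubation medium first. In mouse extensor digitorum longus, supplemented Krebs-Henseleit can permit mTOR activation while concealing a synthesis response that appears in high-glucose DMEM. Strong bands therefore do not clear the bath, and extra replicates may simply waste rats. This rests on limited work in a different muscle and species, so test it in your preparation.

1. Set up resting and stretched groups in DMEM containing 25 mM glucose, alongside the same groups in your current solution. Use the whole formulation, because nobody has pinned the benefit on one nutrient.
2. Find optimal length for your soleus. The mouse setting of about 13.5 mN passive tension may not apply.
3. Equilibrate for 30 minutes at 37 °C with 95% O₂/5% CO₂, supplying fresh medium each half hour throughout.
4. Stretch intermittently for 90 minutes, taking 15% as a starting amplitude. Hold controls at optimal length.
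5. At minute 60, change to medium with 2.7 mM total phenylalanine and 10 µCi/mL ³H-phenylalanine. Allow for the 0.4 mM in DMEM, and retain a sample of each labeling medium.
6. At minute 90, rinse the tissue three times with ice-cold PBS and homogenize it in 10% trichloroacetic acid. Wash the precipitate five or more times, then solubilize it in 0.15 M NaOH (55 °C, one hour).
7. Divide cpm per mg protein by the product of medium cpm per nmol phenylalanine and 0.5 hours, giving nmol/mg/h.
8. Recheck p70S6K Thr389 and 4E-BP1 Ser64 in each medium, including a 150 nM rapamycin control and a separate total 4E-BP1 measurement.

If stretch raises incorporation in DMEM, move both assays into it and size the study from that response and its variability. If neither medium works, check tissue oxygenation and stretch settings before calling stretch ineffective.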